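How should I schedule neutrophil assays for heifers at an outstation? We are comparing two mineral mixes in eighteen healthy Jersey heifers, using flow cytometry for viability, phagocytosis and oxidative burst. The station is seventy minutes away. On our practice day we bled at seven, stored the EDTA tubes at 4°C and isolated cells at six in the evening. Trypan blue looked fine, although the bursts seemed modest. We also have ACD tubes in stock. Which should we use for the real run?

Results like these arise when neutrophils enter apoptosis during storage. Early apoptotic cells still exclude trypan blue, so the preparation looks healthy while its burst fades. Even in chilled blood, expect many preparations below 80% viability at six hours and roughly a third of cells apoptotic by twelve. ACD will not buy you time.

Keep your tubes and start isolation within three hours of the first bleed, which means ten o'clock. Subtract seventy minutes for travel, twenty for packing and handover, and thirty as a margin, and you have an hour to bleed. Send the blood with a driver if you must stay, or isolate at the station. Alternate the mineral groups, log each delay and keep glucose in the assay medium constant.

Measure viability with a granulocyte marker, annexin V and propidium iodide. Gate out only debris, then divide double-negative neutrophils by all neutrophils.

Three hours is a working limit based on few animals. Check paired tubes immediately and at your longest delay, and count individual failures, which a mean can hide.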